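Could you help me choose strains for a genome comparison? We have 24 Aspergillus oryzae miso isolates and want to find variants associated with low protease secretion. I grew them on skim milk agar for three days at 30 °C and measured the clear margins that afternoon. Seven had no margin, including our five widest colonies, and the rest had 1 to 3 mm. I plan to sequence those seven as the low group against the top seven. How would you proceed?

A clear margin reflects colony spread as well as secretion, because A. oryzae can grow across its halo while the halo forms. Your five widest colonies all scored zero, so your comparison could find variants for fast growth. Rebuild the groups before you sequence.

First, pour replicate plates of uniform depth from one nitrate-free batch, since nitrate can erase faint halos. Spot roughly 1,000 conidia of each isolate. Include a known producer and an uninoculated plate.

Second, give them 3 days at 30 °C, ink the colony boundaries and photograph them. Don't rely on an earlier reading, when there may be too little enzyme to measure.

Third, and most important, store them all at 4 °C for 7 days, wrapped to retain moisture. The colonies essentially stop, but their protease continues to spread and digest, so hidden clearing can extend into view.

Fourth, on day 10, record colony diameter C, outer clearing diameter H and halo width (H − C)/2. Milk plates can be read directly. If you add casein plates, flood those with 0.4 M trichloroacetic acid immediately beforehand to precipitate the remaining protein.

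Try this on a few isolates before the full run, taking pictures during the cold week. You want stationary edges, a ring around the known producer and an opaque blank. Cut the growth period for everyone if the widest colonies leave too little room. Any isolate that keeps advancing in the cold needs another assay.

Finally, form your groups from large, repeatable differences. The schedule has little validation, and its ability to resolve small differences is untested. Verify the candidates using culture supernatants at your working pH and temperature, since cold plates may favour some enzymes. If your real interest is miso, check them in koji too, where protease genes are regulated differently. Then sequence the confirmed extremes.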